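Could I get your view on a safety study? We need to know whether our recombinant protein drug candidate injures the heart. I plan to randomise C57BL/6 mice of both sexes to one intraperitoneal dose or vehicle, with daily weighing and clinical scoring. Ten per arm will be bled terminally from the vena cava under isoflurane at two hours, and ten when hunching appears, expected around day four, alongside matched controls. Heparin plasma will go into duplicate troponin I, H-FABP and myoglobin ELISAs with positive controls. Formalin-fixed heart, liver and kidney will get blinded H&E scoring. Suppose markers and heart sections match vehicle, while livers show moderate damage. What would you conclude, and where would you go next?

What strikes me is how much these markers depend on timing. They are best established for infarction, where many cells die together and symptoms tell you when to sample. Here the onset of any injury is unknown, and hunching could reflect the liver damage rather than anything cardiac.

At two hours, a protein given intraperitoneally may still be absorbing, and injury requiring uptake, signalling or inflammation may not have begun. By day four, an earlier release could have disappeared. Myoglobin and H-FABP clear within hours, and troponin after a modest insult in mice can return to baseline in roughly a day or two, though labs differ on this, with some finding it still clearly raised at 48 hours. Both bleeds could therefore miss injury on the first or second day. Positive controls show that the ELISAs work, but cannot close that gap.

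Does histology rescue the negative? It partly does, because substantial necrosis should leave inflammation or early repair at day four. Scattered cell loss or reversible membrane injury, however, can escape a few H&E sections.

Other risks concern me less. Vena cava sampling avoids the troponin artefact of cardiac puncture, and brief terminal isoflurane is shared with controls and unlikely to erase existing injury. Heparin can modestly lower some troponin readings, but should not conceal a large rise. Skeletal muscle release of myoglobin or H-FABP would mainly complicate a positive result.

I would conclude that the candidate probably injures the liver at this dose, and that no cardiac injury was detected at the two times sampled. I am fairly confident there is no extensive necrosis, but a real risk of missed transient injury remains. My one change would be to add treated and vehicle groups at roughly 8, 24, 48 and 72 hours, with the same markers and histology, before describing the heart as spared.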